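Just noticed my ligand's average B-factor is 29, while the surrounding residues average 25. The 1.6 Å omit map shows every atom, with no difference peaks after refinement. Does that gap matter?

No, that gap is entirely normal. Ligands often have somewhat higher B-factors than the residues around them, because they are held noncovalently and may be partly exposed to solvent or slightly below full occupancy. Your ratio is about 1.16, and I'd only look harder at around 1.5 to 2, particularly with patchy density.

An omit map showing every atom at 1.6 Å and a clean difference map are much stronger evidence than matching B-factors, so there is no reason to adjust occupancy to close the gap. Report both averages, show the omit map at 3 sigma, and carry on with your usual geometry checks and deposition.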